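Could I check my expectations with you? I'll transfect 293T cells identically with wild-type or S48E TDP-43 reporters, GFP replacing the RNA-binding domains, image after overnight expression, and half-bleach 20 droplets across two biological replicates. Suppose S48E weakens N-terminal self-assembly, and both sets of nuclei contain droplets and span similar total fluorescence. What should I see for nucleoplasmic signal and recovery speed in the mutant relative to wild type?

Let's sketch what holds these droplets together. With GFP replacing the RNA-binding domains, we still have the N-terminal domain linking molecules head to tail and the C-terminal low-complexity region making many weak contacts. N-terminal assembly gathers several of those sticky tails into one unit. If S48E weakens it, we need a higher concentration to sustain droplets, and each molecule inside has fewer connections holding it in place.

Could unequal expression produce the difference instead? Identical transfections do not guarantee equal protein levels, but our nuclei span similar total fluorescence, and S48E should not alter GFP brightness. We would need a substantial systematic mismatch, which that overlap argues against. Also, once droplets are present, extra protein tends mainly to increase their volume, so a small residual mismatch should have little effect on the surrounding concentration or internal mobility.

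We might also wonder whether endogenous TDP-43 rescues assembly by binding the mutant's intact face. Some mixing is plausible, but it cannot repair the altered face, and the overexpressed reporter probably outnumbers it. That could soften the contrast, but is unlikely to erase or reverse it.

So we should see brighter diffuse nucleoplasmic fluorescence with S48E at comparable total nuclear signal, with a smaller share of the reporter in droplets and a lower droplet-to-nucleoplasm ratio. After half-bleaching, the mutant should recover faster, with a shorter half-time, as the dark half brightens and the unbleached half dims towards it. That evening-out mainly reports movement within the droplet, with some contribution from exchange with the nucleoplasm, so we should compare droplets of similar size. The mutant should still condense, but less readily and into more fluid droplets.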